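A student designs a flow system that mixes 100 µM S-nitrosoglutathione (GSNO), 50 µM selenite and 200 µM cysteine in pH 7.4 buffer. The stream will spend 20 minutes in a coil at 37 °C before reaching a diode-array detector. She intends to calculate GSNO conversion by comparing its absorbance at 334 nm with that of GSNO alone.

Why might she underestimate conversion? In cuvettes, cysteine with about 10 µM or more selenite gives falling and then rising absorbance as secondary products form. Her detector could miss the dip, and subtracting A500 would not cancel the products.

What should she record? She should stop freshly mixed solution in the warmed detector, track A = A334 − A500 for 30 minutes, and calculate (A_start − A_min)/A_start, taking A_start from GSNO alone.

What should she report? She should give conversion at 0.5–3 µM selenite, and separately give the 50 µM result as a lower bound with its time.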